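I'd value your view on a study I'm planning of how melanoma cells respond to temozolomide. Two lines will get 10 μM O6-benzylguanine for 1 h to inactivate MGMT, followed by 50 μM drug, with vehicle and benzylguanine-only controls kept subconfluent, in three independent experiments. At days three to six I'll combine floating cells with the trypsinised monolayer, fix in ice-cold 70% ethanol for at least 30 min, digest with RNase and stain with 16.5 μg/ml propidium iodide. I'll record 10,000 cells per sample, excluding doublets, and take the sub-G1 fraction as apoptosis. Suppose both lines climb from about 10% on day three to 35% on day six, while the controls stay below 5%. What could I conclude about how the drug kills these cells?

The sub-G1 method was established largely on thymocytes and leukaemic cells. It relies on apoptotic nucleases cutting DNA into pieces small enough to escape after ethanol fixation, and on dying cells being collected. Melanoma cells generally have that machinery, and pooling the floaters meets the second requirement.

Necrosis could contribute, but necrotic cells usually retain near-normal DNA content initially, while their debris mostly falls far below G1. To explain this result, fragments would have to supply most of a thirty-point excess. With very dim debris gated out, that is unlikely, particularly as 50 μM temozolomide acts mainly through O6-methylguanine, mismatch repair and subsequent replication, a route to delayed apoptosis that fits this timing.

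Unlike resting thymocytes, these cells may die from G2 arrest and lose DNA without falling below G1. That would undercount apoptosis without creating the rise.

The reasonable conclusion is that, with MGMT inhibited, temozolomide causes delayed, progressive death with DNA fragmentation in both lines, most likely apoptosis. The 35% describes recovered events rather than cumulative killing, and does not exclude accompanying necrosis or senescence. Caspase activation would confirm the mechanism independently.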